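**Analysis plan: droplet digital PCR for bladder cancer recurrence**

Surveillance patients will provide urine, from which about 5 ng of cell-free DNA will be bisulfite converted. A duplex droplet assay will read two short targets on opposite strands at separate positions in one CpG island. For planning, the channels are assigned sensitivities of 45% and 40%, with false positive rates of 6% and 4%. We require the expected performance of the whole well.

**Rationale.** Assigning the well its better channel's sensitivity would probably understate detection. The channels count different molecules, because fragmentation unlinks the sites and conversion leaves distinct strand templates. Partitioning cannot supply a missing template, so many recurrences may appear in only one channel.

**Projection.** For rates p and q, we will compute the independence value U = p + q − pq. Shared shedding is allowed for by M + k(U − M), where M is the higher rate and k is 0.7. Projected sensitivity is about 60%, although the undiscounted 67% is plausible. Projected false positives rise to about 9%.

**Scoring.** Either channel exceeding its blank threshold makes the island positive. Only the stronger signal enters any panel score.

**Verification.** Support for this k is slight and comes from a different PCR format. Pilot urines will supply single rates and a combined rate C, giving k = (C − M)/(U − M) with a patient bootstrap interval. Both channels will be retained if the extra recurrences found outweigh the extra false alarms, after which the threshold will be checked against our specificity target.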